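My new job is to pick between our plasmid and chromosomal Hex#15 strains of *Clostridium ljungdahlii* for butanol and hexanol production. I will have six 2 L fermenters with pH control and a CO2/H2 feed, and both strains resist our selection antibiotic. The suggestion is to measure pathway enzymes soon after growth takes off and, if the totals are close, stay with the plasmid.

Enzyme totals that match early can differ nearly threefold by stationary phase, with the plasmid strain's falling and the integrated strain's rising. An early tie therefore gives me no grounds for keeping the plasmid.

I'll run three vessels per strain with identical antibiotic, gas and pH settings. I'll measure enzymes in early exponential phase and again as each strain enters stationary phase, then measure butanol and hexanol once they stop accumulating. The enzyme data will help me interpret the gap, and I'll pick whichever strain has the higher final titer.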